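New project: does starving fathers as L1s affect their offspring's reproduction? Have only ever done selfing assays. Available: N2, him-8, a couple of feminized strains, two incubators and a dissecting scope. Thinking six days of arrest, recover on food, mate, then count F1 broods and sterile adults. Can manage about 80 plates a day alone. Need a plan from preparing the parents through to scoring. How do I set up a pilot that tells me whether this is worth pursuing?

I'd compare starved and fed N2 fathers crossed to unstarved feminized mothers, in three independent blocks at 20 °C. Use fog-2 if you have it, since every offspring is then cross progeny and the heterozygous daughters can self.

- Keep stocks well fed for three generations. Maintain N2 by mating to get plenty of males, with him-8 as a fallback, since its chromosome missegregation complicates things.
- Bleach, then hold embryos at about one per microliter in sterile S-basal without ethanol or cholesterol, rotating for six days. Bleach again for controls and put those embryos straight onto food, staggering batches because starved larvae recover slowly.
- Plate the arrested L1s and record survival. Pick L4 males from both groups, matching by stage and including slow developers. Isolate L4 females overnight to confirm virginity.
- Set up 12 to 15 single-pair crosses per group on small bacterial spots, aiming for eight successes. Remove males after 24 hours and collect eggs over the same window for both groups.
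- For broods, single three L4 daughters from each of eight fathers per group onto coded plates. Transfer daily for four days and count larvae two days after each transfer. That is 48 transfers plus up to 48 counts daily, so drop to two daughters if your limit includes counting.
- For sterility, keep another 25 daughters per father together, separated from their brothers by early L4, and check for empty uteri one to two days later. Single any suspects to confirm.

Practice the cross once first, and pick brood animals young too, because mating with brothers inflates their counts. Keep both groups in the same incubator.

Analyze father means with block included, since sisters aren't independent. This should reveal brood differences of roughly 10 to 15%, though only large changes in sterility. I'd pursue a shift of that size in the same direction across all three blocks. If it's flat, try raising the F1 at 25 °C before shelving it.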